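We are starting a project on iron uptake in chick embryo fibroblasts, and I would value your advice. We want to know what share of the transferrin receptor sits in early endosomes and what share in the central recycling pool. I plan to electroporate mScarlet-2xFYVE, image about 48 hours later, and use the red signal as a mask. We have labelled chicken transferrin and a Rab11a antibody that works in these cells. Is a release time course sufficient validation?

No, because the marker could shift those shares without touching the time course. In mouse Balb 3T3 cells, 2xFYVE eliminates the central Rab11a compartment within about two days while transferrin release is unchanged. The damage depends on PI3P binding and may reflect competition with native proteins for the lipid. Your chick cells might behave differently, so I would find out as follows.

First, electroporate three batches with the probe, mScarlet alone and the double C215S probe, which cannot bind PI3P. Use your intended dose and wait the full 48 hours.

Next, load your labelled transferrin for 45 minutes, fix, stain Rab11a and acquire confocal stacks. For each marker, note whether there is a cluster alongside or underneath the nucleus. Score a few dozen cells per batch and their untransfected neighbours. Include low expressers, since in the mouse line even these lose their central receptor.

If probe cells have fewer clusters, try less plasmid or an earlier time and repeat the scoring. Use the red mask wherever the images agree with the controls. If they never do, calculate your shares in probe-free cells with a mask from endogenous EEA1 staining.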